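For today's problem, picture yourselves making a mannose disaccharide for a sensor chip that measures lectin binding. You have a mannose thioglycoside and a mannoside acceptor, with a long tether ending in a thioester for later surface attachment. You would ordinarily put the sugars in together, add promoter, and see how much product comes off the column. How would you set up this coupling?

Before you reach for one flask, think about order. With an N-acetylglucosamine acceptor on a thioester linker, the familiar mix-then-promote routine gives little product, while activating the donor first works well. Nobody can promise you that mannose behaves the same way, so spend a few milligrams finding out.

Give the acceptor, by itself, the promoter conditions you intend to use. Quench it, run a TLC, and take a mass spectrum. If it comes through untouched, run two small couplings, one in each order, and scale up the winner. If the thioester has reacted, go to preactivation. If some other group has reacted, go there too, and don't expect a sulfur-free tether to help.

Here is the version to try first. Chill the donor in dry dichloromethane over sieves to −78 °C. Add three equivalents of silver triflate, then one of p-toluenesulfenyl chloride. Wait until the donor is gone by TLC, add 0.9 equivalent of acceptor, and warm to −20 °C over an hour. And if you have no way to run the check, start with that procedure.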